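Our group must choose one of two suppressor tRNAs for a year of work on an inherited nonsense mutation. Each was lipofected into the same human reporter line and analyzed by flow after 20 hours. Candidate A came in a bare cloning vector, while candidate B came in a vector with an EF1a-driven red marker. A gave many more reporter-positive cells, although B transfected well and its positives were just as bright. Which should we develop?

Only B shares its plasmid with a strong Pol II cassette, which can reduce the output of a nearby Pol III gene.

To score positive, a cell must receive DNA and then make enough tRNA to cross the reporter threshold. Ignoring background, the positive fraction of live cells is therefore f = d × a, where d is the fraction receiving DNA and a is the fraction of those achieving detectable readthrough. The red marker estimates d. Brightness describes only cells that have already crossed the threshold. Neither measures a, so both can appear normal while the cassette lowers a, and hence f, severalfold.

At equal delivery, f(B)/f(A) = a(B)/a(A). Since a depends on both the tRNA and its vector, this ratio ranks tRNAs only when the vectors match. Merely inverting the marker would leave the problem in place.

Move B into A's backbone after confirming that it lacks Pol II cassettes. Transfect equal copy numbers with a separate marker, subtract marker-only background, and rank by f. Support for this effect is limited, so include B's original plasmid to check it directly.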